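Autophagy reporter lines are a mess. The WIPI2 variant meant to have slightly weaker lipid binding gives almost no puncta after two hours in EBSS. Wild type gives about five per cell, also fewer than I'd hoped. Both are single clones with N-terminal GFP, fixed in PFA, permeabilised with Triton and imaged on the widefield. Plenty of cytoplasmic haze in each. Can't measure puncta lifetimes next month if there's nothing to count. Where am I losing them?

My bet is that they're hidden under unbound GFP-WIPI2. Widefield haze buries dim puncta, so slightly weaker binding can look like none. Image both lines live on a spinning disc, fed and 15 to 60 minutes into EBSS, then fix and revisit the same cells.

1. If confocal reveals puncta, background is the problem. Sort dim, expression-matched pools, which also avoids clonal quirks. Deconvolved stacks are your widefield fallback.
2. If puncta vanish during processing, drop the Triton, since GFP doesn't need it. Use 4% PFA for ten minutes, with digitonin afterwards if you're co-staining.
3. If wild type is poor even live, check induction. Wash three times with warm EBSS and compare with 250 nM Torin 1. Stain endogenous WIPI2 in parental cells to see whether your clone responds badly.
4. If only the variant stays blank, it may be outcompeted by endogenous WIPI2 or weaker than intended. Blot for intact fusion, then deplete endogenous WIPI2 with an siRNA that spares your construct. If that fails, choose a milder substitution.

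Include a 1 µM VPS34-IN1 control, which should abolish real puncta. For lifetimes, start with a frame every five to ten seconds for 20 minutes. Record peak intensity too, because dimmer puncta spend less time above threshold and will look falsely short-lived.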